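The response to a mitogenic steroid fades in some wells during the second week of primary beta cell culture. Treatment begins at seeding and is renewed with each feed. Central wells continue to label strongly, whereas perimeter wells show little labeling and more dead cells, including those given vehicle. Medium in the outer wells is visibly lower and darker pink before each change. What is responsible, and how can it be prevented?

Evaporation from the perimeter wells is almost certainly responsible. Water loss concentrates salts and bicarbonate, making the medium hyperosmotic and more alkaline, which explains the low volume and darker pink. The stress builds over two weeks and harms vehicle wells too, while strong central labeling shows that the steroid still works.

Keep cells out of the outer ring and fill those wells with sterile water or PBS, about 200 µL each in a 96-well plate. Use the inner 60 wells with 150 to 200 µL of medium, and leave two rings empty of cells in a 384-well plate. Replace medium every two to three days, since topping up with medium leaves the excess salt behind. Keep the incubator water pan full and put plates away from the door and fan. If you need every well, use a plate with a fillable moat or a low-evaporation lid, ideally inside a vented, humidified box.

To confirm the fix, compare volume or osmolality in central and outermost culture wells before a feed. They should be within about 5%. If the color shift persists despite stable volumes, check the incubator CO2 and shorten time on the bench.

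For existing data, exclude perimeter wells by position across all groups, and repeat any comparison whose controls sat only at the edge. Next time, distribute treatments across the plate.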